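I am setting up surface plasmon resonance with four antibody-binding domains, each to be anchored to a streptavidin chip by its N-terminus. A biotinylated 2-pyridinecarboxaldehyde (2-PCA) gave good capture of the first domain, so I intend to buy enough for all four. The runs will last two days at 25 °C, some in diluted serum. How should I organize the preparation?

Try several reagents on a small aliquot of each domain before you buy. Capture shows that biotin is present, but not where it sits or how long it will stay. Both depend on the protein–reagent pair, and even 2-PCAs can leave lasting adducts at sites that are neither the N-terminus nor lysine. This is known from very few proteins, so test yours directly.

1. Confirm that each terminus is free. Proline in second position rules out 2-PCAs and triazolecarbaldehydes.
2. Gather two different 2-PCAs, a triazolecarbaldehyde, and alternatives such as an oxazoline or 2-ethynylbenzaldehyde. The last two also react with lysines.
3. Incubate 50 µM domain with 100 equivalents of reagent in phosphate, pH 7.5, for 23 hours at 37 °C. Limit ethynylbenzaldehyde to 10–25 equivalents.
4. Take intact mass spectra before and after 24 hours of dialysis at 4 °C. With 2-PCAs, a mass 18 Da above the expected dehydrated product warns of off-target attachment.
5. Divide the singly modified intensity by the total for all forms, unmodified included. List multiple labeling separately.
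6. If extra labels survive dialysis, the singly modified molecules may also be anchored at the wrong place. Locate their label by digestion and tandem mass spectrometry, or drop that reagent.
7. Follow each conjugate for up to a week at 4 °C and 25 °C, dialyzing so that released reagent cannot reattach. Loss is 1 − (current labeled fraction / initial labeled fraction). Because you will use serum, also challenge with 1,000 equivalents of a dipeptide. Changing pH between 6 and 8 is unlikely to rescue a weak linkage.
8. Give each domain the reagent that leaves the most single, N-terminal label after a full run, and confirm with the biotinylated version. Order one reagent for all four only if all four pass.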